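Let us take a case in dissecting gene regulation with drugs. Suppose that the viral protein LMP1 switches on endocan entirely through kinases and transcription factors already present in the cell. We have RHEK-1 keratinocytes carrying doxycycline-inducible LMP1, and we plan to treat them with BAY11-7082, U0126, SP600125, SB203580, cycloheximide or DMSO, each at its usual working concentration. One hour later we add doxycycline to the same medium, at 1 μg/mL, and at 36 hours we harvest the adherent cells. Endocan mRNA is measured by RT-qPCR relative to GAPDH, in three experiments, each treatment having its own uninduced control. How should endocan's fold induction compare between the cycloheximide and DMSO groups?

A response that uses only existing kinases and transcription factors normally survives cycloheximide, provided that the stimulus is present. Here your stimulus is itself a protein that must be made after doxycycline is added. Cycloheximide arrives an hour earlier and, at usual concentrations, blocks most translation. The existing transactivator may induce LMP1 mRNA, but very little LMP1 protein will follow, so the pathway receives almost no signal.

Thirty-seven hours of cycloheximide is also long enough to deplete short-lived signalling proteins, disturb GAPDH and kill some cells, leaving you with selected adherent survivors. It could raise or lower basal endocan, but the matched uninduced control shares those effects, and they won't restore doxycycline responsiveness.

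You should therefore expect clear induction with DMSO and a fold induction near one with cycloheximide, even though signalling downstream of LMP1 needs no new protein. That loss would not be evidence for a newly synthesised intermediate. Blot for LMP1 protein in every arm, including the kinase inhibitor groups. To test the requirement for translation, use preformed, acutely activatable LMP1, such as an NGFR–LMP1 chimera, add cycloheximide shortly before crosslinking, and measure nascent endocan RNA over a few hours.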